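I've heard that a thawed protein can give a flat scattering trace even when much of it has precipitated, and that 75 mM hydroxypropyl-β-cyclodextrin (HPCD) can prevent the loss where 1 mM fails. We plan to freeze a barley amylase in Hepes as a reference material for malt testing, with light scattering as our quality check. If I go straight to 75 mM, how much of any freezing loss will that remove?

It may remove much of it, but the amount cannot be predicted for your amylase. That dose prevents precipitation of dilute bovine liver glutamate dehydrogenase frozen once in phosphate at −20 °C. For a different enzyme in Hepes, it reduces loss while making aggregates larger and lowering the melting temperature slightly. You might also need far less, since some proteins benefit from under 1 mM.

Your scattering check won't settle this, because aggregates that have finished growing give a flat trace at any level of loss. Instead, freeze samples with no additive and with HPCD from 0.1 to 100 mM, including 75 mM and the dose that flattens your trace. Sorbitol at 50 mM is worth trying alongside. Spin after thawing and compute 1 − A/A₀, the fraction lost, from supernatant absorbance at 280 nm (A) and a matched, never-frozen control (A₀). The drop from the additive-free value is the benefit you are asking about.

Use the least additive that stops precipitation, and confirm size and amylase activity before issuing the reference.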